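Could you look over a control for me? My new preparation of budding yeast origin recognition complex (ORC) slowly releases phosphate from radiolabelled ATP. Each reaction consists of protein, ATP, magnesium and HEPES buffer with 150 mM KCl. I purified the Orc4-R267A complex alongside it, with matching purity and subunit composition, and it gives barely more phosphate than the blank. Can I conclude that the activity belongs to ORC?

Yes, that is the reasonable reading. R267A misleads when an experiment depends on origin binding, because in stringent gel shifts it loses ATP-stimulated binding as well as hydrolysis. Such experiments call for wild-type ORC with ATPγS. Your reactions contain no DNA, so weak origin binding cannot explain the missing phosphate.

Keep the mutant as your control. Run time courses at equal protein concentrations, subtract the blank, and compare the linear slopes. The wild-type rate minus the mutant rate estimates the activity that depends on ORC's arginine finger.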